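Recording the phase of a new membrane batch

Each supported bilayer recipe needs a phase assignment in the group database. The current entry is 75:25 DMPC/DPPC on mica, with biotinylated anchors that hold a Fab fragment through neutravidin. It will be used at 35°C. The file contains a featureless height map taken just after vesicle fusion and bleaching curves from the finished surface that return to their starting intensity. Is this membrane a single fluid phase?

Most people would look up the melting range and enter "fluid". However, both the diagram and that height map describe bare lipid. A few degrees above melting, neutravidin binding can apparently induce gel domains too small to see optically, while the surrounding fluid still allows full recovery.

1. Take atomic force micrographs about 3 µm wide at 35°C, before coupling and after an hour with your usual neutravidin dose. This pair matters most because it reveals what the protein changes.

2. Coat neighbouring compositions and pure DMPC, keeping support, anchors, temperature and protein fluorescence alike so that rates are comparable.

3. Briefly bleach a uniform disc of radius w on each. Obtain D = 0.224w²/t from the half-time t, and R = (final − postbleach)/(prebleach − postbleach).

4. Plot both against composition, since evidence is too limited to borrow boundaries. Plateau D with R near one fits a single phase. Lower D alone suggests obstacles, and a drop in both suggests disconnecting fluid.

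5. Until then, enter "connected fluid, possibly containing gel nanodomains", which is all the file supports.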